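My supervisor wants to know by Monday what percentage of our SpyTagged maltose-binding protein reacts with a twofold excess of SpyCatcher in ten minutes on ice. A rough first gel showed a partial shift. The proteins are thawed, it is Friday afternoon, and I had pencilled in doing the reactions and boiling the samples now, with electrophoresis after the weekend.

I should run the gel today. Boiled SpyCatcher may regain some activity in sample buffer, so a weekend of waiting could add conjugate that I would wrongly credit to those ten minutes. The evidence is limited, but any extra bonds would be permanent. I will set up the gel first, add SDS buffer at ten minutes, heat for five minutes at 95 °C and load without delay. Before ever trusting a weekend hold, I would need a stored aliquot to match one run fresh from the same reaction.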